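A low error-correction rate, fitted across a whole session of reaching movements, might suggest that someone adjusts poorly. In fact, large errors made while first learning the task pull the estimate down. The later, stable trials give a higher value.

Brain staining can mislead too. In progranulin-related dementia, an antibody detecting both mature and immature glucocerebrosidase shows little change, although the mature enzyme is depleted. Both summaries blend categories that needed separate examination.

**Worked case**

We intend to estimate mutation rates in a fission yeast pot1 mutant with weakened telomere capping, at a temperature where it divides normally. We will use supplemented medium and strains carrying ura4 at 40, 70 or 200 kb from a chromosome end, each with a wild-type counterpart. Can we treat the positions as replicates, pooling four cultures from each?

There are two blends here. Division rate, like the antibody, may hide an abnormal subpopulation. Pooling positions, like pooling trials, would then mix reporters that those cells damage with reporters that they spare. A strong regional increase would appear weak and general.

In budding yeast, a capping mutant can grow normally while some cells expose over 70 kb of hypermutable single-stranded DNA. Rates roughly quadruple at 50 kb and reach baseline around 90 kb. Those distances cannot be assumed in fission yeast, but they justify testing. Allow at least twelve cultures per position and genotype, more for twofold effects. Plot median rates with 95% confidence intervals against distance, and look for an inward decline before combining anything.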